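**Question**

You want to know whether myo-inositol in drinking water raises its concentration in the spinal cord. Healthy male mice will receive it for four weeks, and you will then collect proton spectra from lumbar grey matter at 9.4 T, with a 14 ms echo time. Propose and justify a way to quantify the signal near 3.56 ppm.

**Model answer**

The target is being recognised by one coordinate in a complex mixture. Anything sharing that coordinate adds to its apparent amount, much as uncleaved amyloid precursor protein inflates the band for its secreted form on a brain blot.

Here glycine overlaps myo-inositol. Integration would exaggerate the baseline and shrink any percentage increase, so an effective supplement might be dismissed.

Because glycine appears to dominate this peak in lumbar grey matter, I would fit a sequence-matched basis containing both metabolites. I would fit to 4.2 ppm and require a matching rise in myo-inositol's 4.06 ppm resonance. I would accept Cramér-Rao bounds up to about 15% and report the number passing per group. Widespread failure would leave the supplement's effect undetermined.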